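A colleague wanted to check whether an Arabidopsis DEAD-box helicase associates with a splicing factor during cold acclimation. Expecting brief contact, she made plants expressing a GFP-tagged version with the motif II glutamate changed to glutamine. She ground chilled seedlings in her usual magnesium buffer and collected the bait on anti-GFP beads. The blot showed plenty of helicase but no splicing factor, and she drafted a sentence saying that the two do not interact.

That conclusion is premature. The substitution traps some helicase complexes but weakens others, even while RNA stays clamped. She should repeat the experiment with full-length wild type, replacing magnesium with 1 mM EDTA during lysis and washing and omitting ATP. Hydrolysis needs magnesium, so this may prevent release. Evidence for the approach is narrow, so she should also test magnesium alone and magnesium with ATP or AMP-PNP, as nucleotide can recruit or displace partners. She can then choose the buffer giving the most splicing factor per recovered bait, relative to a GFP-only control.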